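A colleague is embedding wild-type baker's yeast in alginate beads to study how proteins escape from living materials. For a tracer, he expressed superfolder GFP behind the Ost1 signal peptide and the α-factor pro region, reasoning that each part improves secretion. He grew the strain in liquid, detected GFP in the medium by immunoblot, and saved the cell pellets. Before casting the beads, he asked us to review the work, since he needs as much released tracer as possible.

The amount of protein in the medium reflects losses along the whole secretory pathway, so accelerating one step need not raise it. The pro region helps superfolder GFP chiefly by rescuing entry into the endoplasmic reticulum (ER) behind the posttranslational α-factor signal. Ost1 works during translation and already secures entry. His hybrid leaves the ER faster, but loses more to the vacuole through the receptor Vps10. It may yield only about a third as much as Ost1 alone, although that figure is inferred.

We recommend the following, with the first step mattering most.

1. Fuse mature GFP directly to Ost1, keeping signal peptidase cleavage intact. Drop the pro region, Kex2 site and spacer.
2. Compare single-copy integrants by immunoblotting both medium and cells.
3. Verify processing by product size or mass spectrometry.
4. Image the cells before adding any element. Cytosolic fluorescence means failed translocation, while vacuolar fluorescence, confirmed with FM 4-64, means diversion. A visible ER pool alone is no reason to restore the pro region.
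5. If GFP reaches the vacuole and the strain can be altered, remove domain 1 of Vps10. This largely spares hydrolase sorting, but confirm that carboxypeptidase Y stays inside the cells.
6. If that change raises secretion F-fold, estimate the fraction previously lost as 1 − 1/F, assuming unchanged synthesis. A doubling would mean that about half was being lost.
7. Choose again if the project changes. The hybrid works well for this GFP in Pichia pastoris. For any other tracer, even a fluorescent one, compare Ost1 alone, the hybrid and the complete α-factor leader for yield and processing.

This explanation comes from a single reporter, and experience elsewhere is mixed. Very high expression might also make the pro region useful, so he should check the ranking at the expression level planned for the beads.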